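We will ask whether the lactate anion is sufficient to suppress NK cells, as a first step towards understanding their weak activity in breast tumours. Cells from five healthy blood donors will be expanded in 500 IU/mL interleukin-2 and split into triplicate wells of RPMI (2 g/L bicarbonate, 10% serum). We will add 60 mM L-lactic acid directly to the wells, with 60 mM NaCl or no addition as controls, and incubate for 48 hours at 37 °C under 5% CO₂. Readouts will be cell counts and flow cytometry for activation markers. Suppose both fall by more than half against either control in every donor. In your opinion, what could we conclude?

You could conclude that 60 mM lactic acid harms NK cells in this medium, but not that the lactate anion is sufficient to suppress them. The cells will most likely have been killed by acid.

The question is whether the medium can absorb the protons that arrive with the lactate. Bicarbonate at 2 g/L is about 24 mM, and phosphate and serum add roughly another 10 mM of buffering. You are adding 60 mM of an acid with a pKa near 3.9. Once those buffers are exhausted, comparable amounts of lactate and undissociated acid will remain, giving a pH of roughly 4. The incubator's CO₂ cannot restore it, and the phenol red will turn yellow immediately. Undissociated lactic acid also crosses membranes, so the cytoplasm will acidify too.

This is far below the pH of about 6.5 to 7 typical of tumours, and few NK cells, if any, would survive 48 hours. Counts and marker staining would collapse whether or not the anion had any activity. Neither control helps, because the NaCl and untreated wells both remain near pH 7.4. Agreement among five donors would only show that the injury is reproducible.

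Use sodium L-lactate instead, or neutralise the acid with NaOH before adding it, and confirm that the equilibrated medium matches the controls in pH. The 60 mM NaCl then becomes an appropriate control for sodium and osmolality. Include lower doses, around 10 to 30 mM, which are more representative of tumours, and measure activation markers on live cells using a viability dye. To examine acidity as well, compare lactate with NaCl in medium adjusted to about pH 6.7. Suppression of living cells by sodium lactate relative to NaCl at the same pH would support your hypothesis.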